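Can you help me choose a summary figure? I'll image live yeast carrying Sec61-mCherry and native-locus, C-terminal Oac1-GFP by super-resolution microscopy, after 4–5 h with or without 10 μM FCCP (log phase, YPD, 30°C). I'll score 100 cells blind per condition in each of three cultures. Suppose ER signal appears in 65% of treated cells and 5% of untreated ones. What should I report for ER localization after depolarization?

If this figure turned out wrong despite clean controls, where would I look? I'd first suspect the tag, since untreated cells can't reveal a GFP effect that emerges only when import stops. To explain the result, though, GFP would have to supply most of the ER targeting. It has no ER signal of its own, whereas Oac1 is a hydrophobic carrier with six membrane spans that needs the membrane potential for inner-membrane insertion. Those stranded spans are a much likelier cause, and native-locus expression avoids overproduction. The tag could alter the protein's lifetime and hence the exact percentage, so I'd name the fusion in the result.

I'd also consider whether fragmented mitochondria lying beside the ER were scored as ER signal, a mistake that blinding wouldn't prevent. But puncta look quite different from a continuous perinuclear ring and cortical signal following Sec61-mCherry, especially at super-resolution. I can imagine a few ambiguous cells, but hardly enough to create a 60-point gap.

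I'd report that Oac1-GFP was detectable at the ER in 65% of cells after 4–5 h of 10 μM FCCP, versus 5% of untreated cells, an increase of 60 percentage points. I'd plot the three culture percentages per condition with their mean and spread, beside representative images, stating that 100 cells were scored per condition per culture. That is steadier than quoting a thirteenfold rise from a small baseline. I'd label the axis as the percentage of cells with ER-localized Oac1-GFP, since the score counts cells and doesn't measure the share of protein there.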